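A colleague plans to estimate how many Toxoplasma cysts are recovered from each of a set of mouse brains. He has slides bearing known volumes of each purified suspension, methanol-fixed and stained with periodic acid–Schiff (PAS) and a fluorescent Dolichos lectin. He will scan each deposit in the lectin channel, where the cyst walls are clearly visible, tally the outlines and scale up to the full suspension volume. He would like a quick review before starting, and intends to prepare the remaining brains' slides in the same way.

The plan is sound. The one feature that might draw an objection is the pairing of methanol with PAS. In purified mouse brain cysts of a type II line, fixing and storing in methanol at −20 °C leaves amylopectin fluorescence weaker than it is with paraformaldehyde and refrigerated buffer, although its general pattern over infection persists. This becomes a problem when someone reads brightness as quantity, especially across slides preserved in different ways.

His tally makes no use of PAS brightness. He recognises a cyst by its lectin-labelled wall, and those walls are easy to see. A cyst with a faint interior counts as one, exactly as a brilliant one does, so a stronger amylopectin signal would leave the answer unchanged.

The count can follow the usual steps.

1. He should note the total volume of each suspension and the volume applied to each slide, allowing for any dilution.
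2. He should scan the entire deposit in the lectin channel along orderly tracks, so that no area is missed or visited twice.
3. He should score every cyst outlined by a labelled wall, however its contents look in the PAS channel.
4. He should calculate cysts recovered as the number counted multiplied by total suspension volume and divided by the volume applied.
5. Where a brain has replicate slides, he should average their estimates and report one value for that brain.

A later project measuring amylopectin would be a different matter. That new series should begin with 30 minutes in 4% paraformaldehyde and storage in phosphate-buffered saline at 4 °C, with its intensities kept apart from any taken on these slides.

For the present purpose, no change is requested. He should count the slides he has and carry on with methanol for the rest.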